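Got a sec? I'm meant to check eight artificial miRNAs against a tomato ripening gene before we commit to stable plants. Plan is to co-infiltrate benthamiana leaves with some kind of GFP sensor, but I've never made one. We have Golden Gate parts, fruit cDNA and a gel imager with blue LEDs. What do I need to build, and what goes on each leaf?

Build a binary 35S:GFP sensor with the tomato target region, ideally under 1 kb, between the stop codon and terminator. If the sites are scattered, synthesise them in tandem. You also need each amiRNA under 35S, an unrelated amiRNA and plain GFP.

Resuspend Agrobacterium in 10 mM MES, 10 mM magnesium chloride and 150 µM acetosyringone for two hours. Mix to a final OD600 of 0.1 for sensor and 0.5 for amiRNA, leaving out p19, which can mask silencing.

Give each leaf four patches, pairing sensor and plain GFP with both the candidate and the unrelated amiRNA. Use three plants per candidate, rotating positions.

Image on day three at fixed exposure, with a green bandpass filter to exclude chlorophyll fluorescence. Take forward the two that dim the sensor most while sparing plain GFP.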